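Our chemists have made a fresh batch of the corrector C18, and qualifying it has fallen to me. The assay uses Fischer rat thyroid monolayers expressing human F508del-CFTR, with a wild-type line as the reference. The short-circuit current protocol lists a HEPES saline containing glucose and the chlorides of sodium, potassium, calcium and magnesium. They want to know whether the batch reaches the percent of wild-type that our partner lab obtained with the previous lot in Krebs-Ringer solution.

Before thawing anything, I need the partner's exact recipe. Krebs-Ringer usually contains phosphate, and our saline does not. Leaving it out lowers corrector-rescued F508del current, potentially severalfold, while sparing wild-type. A perfectly good batch could therefore fail, even after normalization.

Both lots need testing together with phosphate on both sides. I'll use 1.24 mM K₂HPO₄ plus 2.4 mM KH₂PO₄ and subtract their 4.9 mM potassium from the KCl. I'll add calcium from its own stock, adjust to pH 7.4 at 37°C, and make sure the solution stays clear. The low-chloride apical solution must be made with sodium gluconate, because phosphate only helps when apical sodium is present.

For each lot, I'll report 100 × I(C18)/I(wild-type) from CFTRinh-172-sensitive currents, with vehicle shown too, all recorded in the same solutions.

Support for this effect is limited, so I'll include phosphate-free sister filters matched for potassium, chloride and pH. They will show how much our usual saline hides, which no borrowed conversion factor could tell me.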